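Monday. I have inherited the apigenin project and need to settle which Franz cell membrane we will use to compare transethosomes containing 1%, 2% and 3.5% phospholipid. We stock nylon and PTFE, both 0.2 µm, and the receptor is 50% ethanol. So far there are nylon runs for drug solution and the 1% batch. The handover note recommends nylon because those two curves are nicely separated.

What does that separation tell me? The vesicles might release slowly, or they might associate with nylon and get held up there. If I choose by the widest gap, I could be choosing the worst interference. Running only solution on PTFE would not settle it either, since agreement on free drug can coexist with opposite formulation rankings.

So I need all three batches on both membranes, about six cells each. The 3.5% batch is the one I cannot skip, because a lean batch may behave perfectly well on both. My control will be apigenin at the same concentration in the batches' own solvent.

I will soak the discs in receptor medium for an hour. PTFE is hydrophobic, but this much ethanol should wet it. With aqueous buffer I would have to reconsider.

I will sample over eight hours and compute Q = (CV + vS)/A. That is current concentration times receptor volume, plus sample volume times summed earlier concentrations, all divided by area. Fitting the straight stretch against root time gives me the rate from the slope and the lag from the horizontal intercept squared.

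No used disc goes in the bin. Each gets snipped up, sonicated in ethanol for 15 minutes and assayed for apigenin.

For each donor I want the nylon/PTFE rate ratio and its confidence interval, which I can get by back-transforming the difference in mean log rates and its limits. Ratios drifting with lipid beyond scatter, or a flipped order, would mean at least one membrane is interfering.

I will reject a membrane showing slower release, longer lag and more retention together, and favor one with little retention and brief lags throughout. The evidence is too narrow for fixed thresholds or for assuming PTFE wins. I will also assay receptor lipid, since passing or disrupted vesicles could exaggerate speed. Skin permeation remains a separate experiment.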